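A mouse researcher would naturally assume that a clumsy mutant will fall early from a rotating rod whenever it is tested. But after earlier sessions, such animals can last as long as normal ones. Practice possibly allows them to compensate, and a real impairment goes unseen.

Someone measuring seizure thresholds in flies might equally assume that a shock too weak to cause a seizure changes nothing. Apparently it can protect against stronger shocks minutes later, although the mechanism is unproven. Each researcher has treated an experienced subject as if it would react like a fresh one.

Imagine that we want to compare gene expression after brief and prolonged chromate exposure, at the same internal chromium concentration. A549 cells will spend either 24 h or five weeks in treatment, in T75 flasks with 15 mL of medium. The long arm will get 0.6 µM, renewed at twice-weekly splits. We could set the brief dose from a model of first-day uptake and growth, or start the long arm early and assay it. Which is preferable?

Look at what the model holds constant: the way the subject handles a treatment, however often it has met it. Where earlier exposure blunts later effects, that assumption predicts too much. Our day-one cells are the novice mice and unshocked flies, and our week-five cells are the veterans. I am not claiming that cells learn. Crowding, depleted medium or adaptation might each contribute, and the cause remains open. But the model would have us overdose the brief arm, and then attribute the resulting expression differences to time.

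What you have to know about these cells is that their long-term chromium level can be only about a third of the 24 h level. Start the long arm early, then, and confirm a plateau at weeks one and two, keeping density and the interval since dosing constant. The matching brief dose should lie near 0.2 µM. That is only an estimate, so test doses from 0.1 to 0.6 µM at the same harvest density, and read your final dose from that curve.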